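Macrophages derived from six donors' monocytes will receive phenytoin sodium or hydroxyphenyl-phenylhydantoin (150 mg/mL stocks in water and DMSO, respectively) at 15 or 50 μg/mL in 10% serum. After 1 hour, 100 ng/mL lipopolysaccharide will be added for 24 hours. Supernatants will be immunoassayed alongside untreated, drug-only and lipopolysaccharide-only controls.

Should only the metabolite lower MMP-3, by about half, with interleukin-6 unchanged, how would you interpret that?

Only the metabolite brings DMSO with it, so the solvent needs sizing. Diluting 150 mg/mL to 50 μg/mL is 3,000-fold, leaving about 0.033% DMSO, or 0.01% at the lower dose. Macrophages generally tolerate 0.1%, and halving MMP-3 at a third of that is implausible. Unchanged interleukin-6 also argues against substantial killing or general suppression, although it accumulates early and could miss late toxicity.

Dosing from a concentrated stock assumes that the compound is dissolved. That is doubtful for phenytoin sodium at 150 mg/mL in water, where hydrolysis and carbon dioxide uptake precipitate the poorly soluble free acid. A settled or filtered stock could deliver far less than intended, whereas an evenly mixed suspension may largely redissolve in warm medium with serum. This bears on the parent drug's negative result, but cannot explain the metabolite's effect.

The likeliest interpretation is that the metabolite itself selectively reduces lipopolysaccharide-induced MMP-3 output, without generally blocking the inflammatory response. DMSO is very unlikely to be responsible, and a matched vehicle well would confirm that. Before phenytoin is also declared inactive, its dissolved concentration should be verified, or the comparison repeated with a fresh, clear, more dilute stock.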